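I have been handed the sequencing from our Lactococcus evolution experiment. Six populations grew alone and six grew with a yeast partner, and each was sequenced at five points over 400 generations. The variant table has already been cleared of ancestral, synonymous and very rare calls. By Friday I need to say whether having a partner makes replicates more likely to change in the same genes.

I could pool each population's mutated genes and take Jaccard similarity, shared genes over total distinct genes. But private mutations seen only once would swell that denominator, so whichever treatment has more would look less repeatable. My frequency cutoff misses brief spikes, and subtracting chance overlap barely moves anything.

So I'll count each mutation's time points per population before collapsing to genes, then compare treatments twice, using everything and using only mutations detected at least twice. I'll permute population labels, report both, and rest any claim about lasting change on the second.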